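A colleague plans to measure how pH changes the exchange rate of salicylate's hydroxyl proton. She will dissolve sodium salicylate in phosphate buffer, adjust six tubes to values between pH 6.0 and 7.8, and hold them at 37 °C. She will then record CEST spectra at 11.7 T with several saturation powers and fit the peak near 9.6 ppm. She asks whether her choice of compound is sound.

There is reason to change compounds when injecting healthy male mice for kidney imaging at 11.7 T. There, 100 µL of 300 mM intravenous aspirin DL-lysine gives roughly triple the contrast of equimolar sodium salicylate. Her samples, though, are tubes of buffer, and that advantage belongs to the living animal. Aspirin lacks the very proton she wants to measure until it loses its acetyl group. Salicylate is the proper standard for phantoms, so she should prepare the sodium salicylate tubes as planned.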